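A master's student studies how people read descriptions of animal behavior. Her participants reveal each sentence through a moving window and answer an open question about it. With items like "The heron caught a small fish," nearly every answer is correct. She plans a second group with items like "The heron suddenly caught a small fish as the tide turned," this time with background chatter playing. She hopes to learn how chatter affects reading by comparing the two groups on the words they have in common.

**Question 1. If chatter does nothing, what should she expect, and what does that mean for her design?**

She should expect the second group to spend perhaps a quarter less time on the common words. Extending a sentence can speed up even its early words, although recall becomes harder and is tested every time. Her plan could therefore hide a cost of chatter or make it look helpful. Above all, her quiet and chatter groups must read sentences of the same total length. They also need identical trial counts, fillers and probe mixes, because readers accelerate most on words that are never asked about, though this matters much less.

**Question 2. How could she measure what the extension itself does?**

She should allocate short and long versions randomly under the same sound conditions, ideally varying length within people too. Using common words only, she fits log(RT) ~ length * trial + (1 | participant) + (1 | item), with any random slopes the data support. Trial is standardized, short is −0.5, and long is +0.5. For length coefficient b, the percentage change equals 100 × (exp(b) − 1). She must avoid within-participant residuals, which subtract away group differences. Her own estimate matters because the existing evidence is nonrandomized and does not cover lists that mix lengths.

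**Question 3. If the long versions are read faster, how can she examine why?**

She first drops words like "fish," which was once final, and "caught," which follows an insertion. If the effect remains, lost wrap-up and local disruption are insufficient explanations. Next she fits a logistic mixed model to recall across trials. Readers who get quicker and more accurate are probably learning, while those who get quicker and less accurate may be disengaging. Finally, she can try a display that gives no clue to length. If the effect disappears, that supports the still untested proposal that readers ration their time according to how many words they see coming.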